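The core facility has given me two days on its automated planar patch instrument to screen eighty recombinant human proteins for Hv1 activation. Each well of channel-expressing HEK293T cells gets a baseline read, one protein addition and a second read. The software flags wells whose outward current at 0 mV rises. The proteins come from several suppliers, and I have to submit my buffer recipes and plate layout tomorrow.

Most people would begin by adding EDTA to every well, so that stray zinc from different stocks cannot disturb the baseline. That could empty my hit list. At 1 mM, a chelator makes Hv1 in these cells open about 40 mV earlier, and even albumin then adds nothing. Automation does not change that ceiling.

My recording buffer will therefore be 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and I will wash out any divalent-rich sealing solution before the baseline read. Each plate will carry pH-matched wells for buffer, 500 µM albumin, 1 mM EDTA, and albumin with EDTA. These will show the usable response and the masking on this instrument. I will also exchange any stock supplied in chelator into recording buffer.

Some hits may only scavenge metal, but discarding those that fail in EDTA could throw away true binders too. Instead, I will rerun hits on H140A, where weak zinc binding should blunt a scavenger's effect, then take the survivors to S3–S4 loop mutants and a controlled FRET assay.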